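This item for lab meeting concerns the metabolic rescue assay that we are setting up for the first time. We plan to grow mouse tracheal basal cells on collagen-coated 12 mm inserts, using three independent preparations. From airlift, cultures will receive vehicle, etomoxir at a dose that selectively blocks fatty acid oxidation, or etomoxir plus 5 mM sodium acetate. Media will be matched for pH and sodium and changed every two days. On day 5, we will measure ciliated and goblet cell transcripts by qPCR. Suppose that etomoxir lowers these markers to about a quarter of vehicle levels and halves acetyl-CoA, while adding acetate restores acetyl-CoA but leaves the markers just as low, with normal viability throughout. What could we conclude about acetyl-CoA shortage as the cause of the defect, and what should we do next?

The tempting reading is that we put acetyl-CoA back, nothing recovered, and so the shortage wasn't the cause. But could we get the same flat result if it were?

Acetate clearly got in and was metabolized, since acetyl-CoA recovered. Sodium and pH are matched, viability is normal, and the dose is selective, so neither sick cultures nor etomoxir's off-target effects offer a good explanation. Day 5 is early, but vehicle cultures express enough of the markers to reveal a large drop, so a substantial rescue should be visible.

Could the acetyl-CoA be in the wrong compartment? A whole-cell measurement can't exclude that, although acetate can be activated in mitochondria, cytosol and nucleus, which makes it a weaker objection.

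What we can't dismiss is an effect of acetate itself. Five days at 5 mM could alter protein acetylation or signalling enough to hold back differentiation without killing anything, although results on this differ between labs. Acetate might then repair the shortage while suppressing the same markers by another route. Our three arms couldn't distinguish that from a true failure to rescue, because acetate only ever appears alongside etomoxir.

Acetate alone would separate these readings. If it lowers the markers, the rescue is uninformative and we need a dose that doesn't. If it leaves them at vehicle levels, restoring bulk acetyl-CoA is insufficient, which argues against shortage as the sole cause and points towards other consequences of blocking fatty acid oxidation, such as altered energy or redox balance.

So we couldn't yet rule out acetyl-CoA shortage. We should run all four arms together, including matched acetate alone, in the three preparations, measuring both markers and acetyl-CoA. We'd expect acetate to be tolerated, but with only moderate confidence, since we've never tested it in these cultures.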